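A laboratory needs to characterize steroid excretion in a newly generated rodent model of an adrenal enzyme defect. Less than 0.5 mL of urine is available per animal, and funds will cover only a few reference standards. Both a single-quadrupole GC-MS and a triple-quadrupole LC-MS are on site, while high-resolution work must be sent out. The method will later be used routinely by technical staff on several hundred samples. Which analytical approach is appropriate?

Use the GC-MS, first in full scan to characterize the profile, then in selected ion monitoring for routine work. Library spectra and retention indices allow tentative identification without standards, whereas triple-quadrupole LC-MS largely requires known targets. Include peaks absent from human libraries, since mice hydroxylate steroids extensively. In 21-hydroxylase-deficient mice, for example, look for tetrahydroprogesterone with three additional hydroxyl groups.

Start with 100 to 200 µL of urine plus internal standard. Perform C18 extraction, glucuronidase/sulfatase hydrolysis, re-extraction and methoxime-trimethylsilyl derivatization, reserving some urine for creatinine. Develop the method on mutant and wild-type pools, separated by sex, to conserve individual samples.

Buy standards only once the discriminating metabolites are known, and report precursor-to-product ratios, which cancel urine dilution. Where the product is undetectable, normalize to creatinine.

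Outsource high-resolution analysis only for important unknowns. Transfer to LC-MS/MS is worthwhile if a few commercially available markers prove sufficient and throughput becomes limiting.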